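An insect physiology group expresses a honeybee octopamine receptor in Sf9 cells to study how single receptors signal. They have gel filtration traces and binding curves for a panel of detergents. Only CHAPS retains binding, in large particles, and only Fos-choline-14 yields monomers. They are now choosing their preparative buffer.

A hasty choice based on binding would favor abundant CHAPS and credit monomers with activity that belongs to oligomers. Binding counts intact sites regardless of particle size. Separation comes from Fos-choline-14, so its weight must at least equal that of CHAPS. Since it also furnishes micelles, CHAPS can protect those sites without reaching its own critical micelle concentration.

Accordingly, extract in 0.25% Fos-choline-14 with 0.1% CHAPS, then purify in 0.1% of both. Transfer from melatonin receptor MT1 is unproven, so confirm binding in the monomer fraction itself.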